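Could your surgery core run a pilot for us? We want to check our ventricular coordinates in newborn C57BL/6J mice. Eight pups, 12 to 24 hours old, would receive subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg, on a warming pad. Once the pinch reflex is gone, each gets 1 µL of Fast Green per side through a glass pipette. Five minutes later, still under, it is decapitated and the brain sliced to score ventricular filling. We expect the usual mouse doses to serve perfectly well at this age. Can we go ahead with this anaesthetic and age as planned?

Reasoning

The proposed doses are the standard adult mouse combination, so the question is whether anything about the first day of life undermines them in this short, terminal procedure. Newborns clear drugs slowly and are vulnerable to respiratory depression from an opioid combined with sedatives. That would matter considerably if they had to wake, nurse and be accepted by the dam. Here they are killed five minutes after injection, so prolonged sedation, reversal and later developmental effects do not bear on the result.

Insufficient depth would be more serious, but opioid and alpha-2 adrenergic mechanisms already function in newborn rodents, and injection is conditional on losing the pinch reflex. Onset may differ from that in adults, which this criterion accommodates. Cooling is addressed by the pad. Some slowing of breathing or circulation is possible, but immediate ventricular filling depends mainly on pipette placement and injection pressure, so it is unlikely to change the score.

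The age suits the technique, since the skull is soft enough for a glass pipette and the landmarks are visible through the skin. One microlitre per side is within the customary range, and decapitation under anaesthesia is appropriate for pups this young. The remaining practical point is that a pup weighing about 1.3 grams needs a diluted mixture for accurate dosing, as is routine in neonatal work.

Yes, the pilot can reasonably go ahead with this anaesthetic and age under the approved animal protocol. Confidence is fairly high, because the main neonatal drawbacks concern recovery, and the planned reflex check guards against injecting a pup that is too lightly anaesthetised.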